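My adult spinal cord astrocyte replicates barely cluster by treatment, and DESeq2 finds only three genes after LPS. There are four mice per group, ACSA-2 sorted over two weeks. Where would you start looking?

I'd start with sort day, since two weeks of separate preparations can add enough variation to hide a response. Colour the PCA by date, sex, RNA quality and library batch. If both treatments were represented on each day, fit ~ day + treatment. If they were sorted on separate days, the effects can't be cleanly separated.

Next, check that the LPS worked in each mouse. Plot Lcn2, Serpina3n, Cxcl10 and Gfap, and compare with weight loss or sickness records. One nonresponder or swapped label can sink a comparison with four per group. If all are flat, check the dose, lot, route and timing, since systemic LPS usually gives a clear response at 24 hours. Also look for adjusted p-values set to NA, because DESeq2's outlier filter can hide strong but uneven responders.

Then look at purity and complexity. Cord is rich in myelin, and ACSA-2 can bring along oligodendrocyte lineage and ependymal cells, so compare Aldh1l1 and Slc1a2 with Mbp, Pdgfra, Foxj1 and Cx3cr1. Add Snap25 and Pecam1, since ACSA-2-intermediate events carry neuronal and endothelial RNA in brain sorts and may do so in cord. If those genes track each sample's share of intermediate events, pilot a high-only gate by qPCR. Few detected genes and high duplication suggest too little input, while variable Fos and Hspa1a suggest dissociation stress.

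Exclude samples only for independent technical reasons. If you need to repeat, process control and LPS mice together each day, remove myelin thoroughly, and save a piece of unsorted cord to confirm the response by qPCR before sequencing.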